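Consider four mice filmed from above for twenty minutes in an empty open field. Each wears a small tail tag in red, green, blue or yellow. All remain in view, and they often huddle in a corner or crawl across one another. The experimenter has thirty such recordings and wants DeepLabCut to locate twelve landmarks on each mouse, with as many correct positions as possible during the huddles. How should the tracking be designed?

Each frame contains the same four individuals, and their identities are visible in the image. The answer therefore always consists of the same 4 × 12 = 48 named positions.

Multi-animal mode solves a more general problem. It detects points, assembles them into bodies and links those bodies through time. Overlap makes these decisions ambiguous, so points are dropped and identities swapped. More labeled frames do little to cure this.

A fixed list of named positions, however, is exactly what single-animal mode predicts, and it returns all of them in every frame. The procedure follows from that.

1. Create a project with `multianimal=False`.
2. Define 48 parts, from `red_nose` to `yellow_tailbase`, so that finding a part also identifies its owner. Link the skeleton only within mice.
3. Label all four mice by tag in each training frame. Include many huddles, since the gain arises there.
4. Train, adding about 200 frames per round until held-out accuracy flattens.

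Unmarked mice would need a cue supplied first. Track about six points each with a multi-animal tracker, correct the swaps, draw two individually colored points per mouse onto the video, and then train and predict on that version.

The scoring follows from the goal. Hand-label unseen crowded and uncrowded scenes. Let C count predictions with the right mouse and landmark within your distance tolerance, G the hand-labeled points, and P the predicted points. Prediction match, C/P, does not penalize omissions. Target match, C/G, does, so calculate both but choose by C/G.

Always answering has a price. Misplaced points and wrong body parts may increase, so count them separately from identity errors, and flag jumps and implausible body lengths. An absent mouse still gets coordinates, which must be deleted. Frequent absences, or errors costing more than gaps, can favor multi-animal mode. Evidence for the advantage is limited, so confirm it on your own huddles.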